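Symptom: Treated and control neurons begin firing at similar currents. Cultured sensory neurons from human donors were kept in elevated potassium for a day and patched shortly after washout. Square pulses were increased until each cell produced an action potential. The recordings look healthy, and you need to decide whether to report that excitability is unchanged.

**Possible cause:** Sudden pulses probably trigger a spike before sodium channels inactivate, concealing reduced sodium current.

**Remedy:** Test each neuron from −60 mV with both steps and 1 s ramps, raising the ramp peak by 100 pA up to 10 nA. Compare ramp rheobase and the proportion responding. Keep cells that fire only to steps, censoring them at 10 nA, because removing them shrinks the effect. Also count spikes during 1 s steps at one to four times step rheobase. Evidence for more ramp failures in human cells is thin, so check both ramp outcomes.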